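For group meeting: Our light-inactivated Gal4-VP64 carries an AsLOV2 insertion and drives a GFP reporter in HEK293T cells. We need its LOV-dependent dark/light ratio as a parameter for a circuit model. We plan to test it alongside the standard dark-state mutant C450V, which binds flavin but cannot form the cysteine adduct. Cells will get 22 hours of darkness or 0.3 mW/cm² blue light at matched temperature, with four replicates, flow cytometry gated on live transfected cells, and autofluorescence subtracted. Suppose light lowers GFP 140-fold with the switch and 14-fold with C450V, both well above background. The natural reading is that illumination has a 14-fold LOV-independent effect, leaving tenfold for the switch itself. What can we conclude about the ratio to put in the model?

Dividing 140 by 14 works if C450V experiences everything light does to these cells while its own LOV domain does nothing. So what could produce that 14-fold drop? Temperature is matched, dead cells are gated out, and both signals are well above background, so heating and a detection floor won't explain it. Bleaching? The dose is about 24 J/cm², or roughly ten thousand excitations per GFP. With a typical bleaching probability near one in 100,000, we'd lose around ten percent. Photochemistry in the medium could suppress expression in living cells, and I can't exclude that, though 14-fold would be a lot at this intensity.

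Now, is the mutant really blind? It can't form the adduct, but it still holds a flavin that absorbs blue light. Without the cysteine, that excited flavin can take an electron from nearby residues or cellular reductants and become the neutral semiquinone. This protonates N5, just as adduct formation does, and N5 protonation is what flips the neighbouring glutamine and starts the conformational change. The route may be inefficient, but we're illuminating for 22 hours in a reducing cell interior, so a substantial fraction could switch. Labs have had mixed results on whether C450V really does this.

That means the control may contain part of the very response we want to measure, and dividing by it would remove real switching. If all of the 14-fold is nonspecific and the effects multiply, the ratio is 10. If it all comes through the mutant's LOV domain, the ratio is 140. Mixtures fall between, and more replicates of these two constructs can't distinguish them. What would distinguish them is an activator with no flavin to excite, since it would still suffer any general effects of light.

So we can't enter tenfold yet. It's the low end of a range of roughly 10 to 140, and I'd expect the true value to be higher. Let's run Gal4-VP64 without the insertion alongside, at similar dark reporter output, and give the model 140 divided by that construct's dark/light ratio.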